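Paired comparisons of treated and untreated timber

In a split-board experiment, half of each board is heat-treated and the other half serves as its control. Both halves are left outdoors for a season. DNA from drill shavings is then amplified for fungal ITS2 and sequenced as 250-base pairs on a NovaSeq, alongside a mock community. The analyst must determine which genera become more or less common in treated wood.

A hasty analysis could report that treatment favors several genera when it really favors one that is missing from the table. Read quality can collapse midway in particular taxa. Their pairs then fail DADA2 filtering or merging, and every remaining genus gains a larger share. Pairing the samples cannot cancel a loss that depends on which fungi each half contains.

Begin by removing primers and read-through. Examine forward and reverse quality for each library, looking for abrupt drops or widening quartiles, although rare affected taxa may show neither.

The decisive step comes before filtering. Process all libraries with Trimmomatic in paired-end mode using SLIDINGWINDOW:5:20, and retain complete pairs. Each read is cut where its five-base mean quality first drops under 20, preserving the useful portion. Relaxing maxEE would leave the tails to obstruct merging.

Next, apply filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Learn error rates from that output, denoise and merge. Divide each sample's count at every stage by its raw count, and investigate unusual losses.

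Repeat the analysis without window trimming. For each genus in each sample, calculate log2(trimmed relative abundance / untrimmed relative abundance), listing newly detected genera separately. Examine counts as well, because restoring one genus depresses the other proportions. Check against visible growth and a mock containing the expected fungi. A mock mixed by DNA mass will agree only roughly, since genome sizes and ITS copy numbers vary.

Trimmed mate lengths must total at least the amplicon length plus 12 bases. If long amplicons disappear, trim more gently, concatenate pairs or analyze forward reads alone. All software must accept variable read lengths.

The collapse has no confirmed cause, its frequency across instruments is unknown, and these settings may not be optimal. The parallel analysis shows how much trimming matters for the run at hand.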